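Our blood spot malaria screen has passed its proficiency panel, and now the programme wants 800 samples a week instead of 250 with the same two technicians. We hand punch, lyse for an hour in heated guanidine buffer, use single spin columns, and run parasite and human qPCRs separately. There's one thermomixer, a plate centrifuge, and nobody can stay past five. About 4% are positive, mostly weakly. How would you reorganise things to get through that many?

I'd move to 96-well silica plates and duplex the qPCR, keeping your lysis chemistry. At 88 samples plus eight controls per plate, two plates a day gives 880 a week. I'd avoid pooling, since pools of five cost about 2.3 cycles and your positives are mostly weak.

1. Check that the thermomixer takes a deep-well block, and that the centrifuge clears a stacked binding and collection plate at the required speed, often 3,000 to 6,000 g. If it doesn't, use a vacuum manifold.
2. Punch a day ahead into barcoded deep-well plates and store them sealed with desiccant. Allow about 90 minutes per plate, keeping your validated punch cleaning. This becomes the bottleneck, so a semi-automated puncher is the best upgrade.
3. Start lysing plate one at 8:30 and plate two at 9:45, purifying the first while the second heats. Keep to one hour, as overnight lysis in hot guanidine can lose weak parasite signals while the human control still looks fine. If a plate can't be eluted by five, leave the punches dry until morning.
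4. Transfer and wash with a multichannel, dry the membranes thoroughly, and keep your current elution volume if the plate allows. Seal firmly and spin down before opening to limit cross-contamination.
5. Run the duplexes at about 12:30 and 2:30, letting the second finish unattended if necessary. Limit the human primers, starting around 50 to 100 nM, so they don't suppress weak parasite signals. If you use SYBR or lose sensitivity, keep separate reactions, ideally in 384 wells.
6. Have one technician extract while the other punches and sets up PCR, with separate areas and fresh coats between jobs. Scatter blank punches across each plate and include a weak positive spot. If that spot fails, repeat the plate's negatives.

Before switching, compare both methods on about 40 positives, mostly weak, and 40 negatives, plus 20 replicates near your detection limit and a checkerboard of strong positives and blanks. Ask the proficiency provider whether you need a repeat panel.

Your spare capacity is only 80 wells a week, so batch repeats on Friday and ramp up through 500 first.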